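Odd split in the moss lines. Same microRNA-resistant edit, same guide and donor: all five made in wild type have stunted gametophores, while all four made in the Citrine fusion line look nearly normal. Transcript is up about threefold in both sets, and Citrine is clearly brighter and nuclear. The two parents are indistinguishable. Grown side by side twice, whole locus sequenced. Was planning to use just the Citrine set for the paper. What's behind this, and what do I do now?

My best bet is that Citrine partly impairs the protein. Normal development needs little enough activity that the parents look alike, but tripling a weakened protein doesn't reach the level that causes stunting. Bright nuclear signal doesn't establish full function. Don't publish only the Citrine set, since it would hide a phenotype seen in five independent lines.

1. Base the phenotype on the untagged lines. Report both sets, using Citrine as evidence of derepression with the caveat stated.
2. Start with qPCR of a few known downstream targets in both parents and both edited sets, using tissue collected before stunting appears. A weaker response in the Citrine set supports reduced activity.
3. Run an anti-GFP western to check that the fusion is full length, since cleaved Citrine can also enter nuclei.
4. Test the less likely alternative, a background difference in the Citrine parent. Check ploidy by flow cytometry, because protoplast transformation can produce diploids. The decisive experiment is to remove Citrine from one resistant line, along with any leftover selection cassette. If stunting appears, the insertion was responsible. If it doesn't, remake the fusion in your current wild type.

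If you need imaging in stunted plants, try the other terminus or a longer flexible linker, and accept the new fusion only if its resistant version reproduces the stunting.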